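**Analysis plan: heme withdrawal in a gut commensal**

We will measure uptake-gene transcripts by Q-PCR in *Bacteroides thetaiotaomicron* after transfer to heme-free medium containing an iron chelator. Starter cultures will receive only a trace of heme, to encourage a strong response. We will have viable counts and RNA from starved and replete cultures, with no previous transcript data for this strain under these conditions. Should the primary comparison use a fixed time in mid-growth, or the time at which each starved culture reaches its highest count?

We will use a fixed time, chosen from a pilot that tests the RNA itself. Colony counts measure recovery on agar, and a peak can hide stalled or dying cells. In some *Haemophilus influenzae* strains seeded in low heme and then starved of iron and heme, RNA yields are already too erratic for Q-PCR at the peak, even when the later decline is modest. How early this begins is not established, so an earlier harvest is no guarantee. For our organism this is a risk to be checked.

1. We will grow three independent cultures from the usual starter and three from a starter with more heme. A rise from 0.1 to 2 μg/ml preserves viability and gives consistent transcripts in sensitive *H. influenzae*, but our strain may need a different amount.

2. All starters will be washed and inoculated at the same density, with matched replete controls.

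3. We will count every 30 minutes until at least 40 minutes past the last RNA sample, and longer if slow growth leaves the trend unclear. Any fall will prompt a review of the earlier RNA, without automatically excluding it.

4. Each sample will receive a fixed amount of spike-in RNA at lysis. We will record total yield and spike-in recovery, calculated as the amount recovered divided by the amount added. If recovery varies, we will fix the extraction or increase the input before judging the starters.

5. At each candidate time, we will normalize a known iron-responsive transcript to a reference verified as stable in this organism, and compare it with the replete control.

We will keep the trace-heme starter if it gives consistent RNA and clear regulation, even if counts dip later. Otherwise, we will adopt the richer starter if it passes. If both fail despite good recovery, we will try more starter heme or shorter starvation. The primary comparison will use a fixed time that passes these checks, with the lowest starter heme that works.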